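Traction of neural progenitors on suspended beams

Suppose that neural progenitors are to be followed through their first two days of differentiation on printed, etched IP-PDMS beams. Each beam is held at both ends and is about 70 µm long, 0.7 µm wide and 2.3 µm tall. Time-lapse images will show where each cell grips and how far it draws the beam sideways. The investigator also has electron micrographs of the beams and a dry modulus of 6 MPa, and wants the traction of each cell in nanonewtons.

The conversion needs a stiffness measured in liquid, in the direction of the pull. It is tempting to put the dimensions and modulus into k = 192EI/L³, where E is the modulus, I the second moment of area and L the length. For such beams, however, the result is roughly one eighth of the wet stiffness. A nonlinear finite element model at 1 nN reaches only about one third. Measuring in air errs in the opposite direction and makes the forces about six times too large.

Begin by printing calibration beams at the edge of a substrate. Treat them exactly like the culture beams, for example with a 60-second etch in 0.57 M tetrabutylammonium fluoride in DMSO. Stand the substrate at 90° under liquid in an atomic force microscope, so that the probe meets the side of each beam. Select a calibrated tipless cantilever with a stiffness k_c within a factor of three of the beam's. For wet beams near 0.002 N/m, about 0.005 N/m is suitable.

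Acquire slow curves of force against piezo travel, first on rigid substrate and then at midspan, starting from a setpoint of 1.2–2 nN and 3–8 µm of travel. The first slope divided by the second is S, and

k = k_c/[(S − 1)cos²θ],

where θ is the cantilever tilt, such as 10°. Repeat in medium at 37°C over the culture period. Once a beam is immersed, neither warming nor two days of soaking alters it much.

Cells often move these beams 2–3 µm, where a linear response is not assured, so carry some wet curves to 3–4 µm of deflection. Where the response is curved, take force directly from it. Where it is straight, a midspan deflection δ gives F = kδ. For a progenitor gripping at a fraction ξ of the length, measure δ at the grip and report F = kδ/[64ξ³(1 − ξ)³].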